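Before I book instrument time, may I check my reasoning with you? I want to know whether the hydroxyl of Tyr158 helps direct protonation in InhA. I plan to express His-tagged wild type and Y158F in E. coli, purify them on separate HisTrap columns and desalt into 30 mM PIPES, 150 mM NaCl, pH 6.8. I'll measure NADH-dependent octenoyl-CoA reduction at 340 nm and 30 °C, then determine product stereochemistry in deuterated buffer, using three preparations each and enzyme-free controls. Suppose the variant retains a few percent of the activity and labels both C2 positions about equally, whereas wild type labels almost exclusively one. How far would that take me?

Let's follow the substrate. NADH delivers hydride to C3, which gives us the absorbance loss and an enolate. C2 then takes a deuteron from a solvent-exchangeable source. So our rate reports NADH consumption, while the label reports how protonation finished.

The first fork is at that enolate. In a slow variant it might be protonated from either face within the site, escape into solution, or pass through a covalent adduct with the nicotinamide that later breaks down. These routes could well matter, and all could give equal labelling. Each still means that the enzyme has lost control of protonation, but we can't tell them apart from the label. Checking octanoyl-CoA formed against NADH consumed would reveal any substantial diversion.

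Next, our product waits in deuterated buffer, probably longer for the variant. Could C2 scramble afterwards? We would need extensive exchange, and a simple thioester exchanges very slowly near neutral pH. Exchange would also produce doubly deuterated product. Incubating unlabelled octanoyl-CoA with the variant through the same workup checks this, and we should expect very little incorporation.

Finally, could the mutation have wrecked the site? Unfolded protein would lower the rate, but any normal fraction would still label one position, as would wild-type carryover, which our separate columns prevent. We would need an active but rearranged site. Removing one oxygen makes gross rearrangement unlikely, and similar melting behaviour and NADH binding would reassure us. A small shift in substrate or water position is plausible, but that is one way a hydroxyl could direct protonation.

So the result would give us good evidence that the Tyr158 hydroxyl supports catalysis and is needed for stereospecific protonation, and it is worth booking the time. It wouldn't establish that tyrosine itself donates the proton, since positioning a water or holding the intermediate would give the same result.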